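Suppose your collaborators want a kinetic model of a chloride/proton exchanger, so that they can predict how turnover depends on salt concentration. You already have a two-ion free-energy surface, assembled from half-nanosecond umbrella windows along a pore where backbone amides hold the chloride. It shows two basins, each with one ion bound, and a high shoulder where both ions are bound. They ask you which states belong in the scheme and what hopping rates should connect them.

Hold off on the rates, because that shoulder could be a missing state. A side chain facing away from chloride can still reposition its coordinating backbone, and if it seldom flips, short windows can wash out a basin. Errors of a few kcal/mol change rates a hundredfold or more. So inspect the lining residues' torsions. For a slow one, rebuild the surface once per rotamer, restraining it in every window. Then calculate its torsional profile at each fixed occupancy to learn which rotamer each state prefers. Define your kinetic states by both occupancy and rotamer.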